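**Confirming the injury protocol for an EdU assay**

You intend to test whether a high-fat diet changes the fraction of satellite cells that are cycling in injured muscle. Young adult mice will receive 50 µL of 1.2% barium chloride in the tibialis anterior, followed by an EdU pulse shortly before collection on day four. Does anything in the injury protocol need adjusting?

No adjustment is needed. Injection size matters when satellite cells are examined within about a day of injury. At 18 hours, 50 µL leaves far fewer detectable cells than 10 µL does, which makes the smaller injection the choice for activation work. Your measurement is the cycling fraction on day four, and by then proliferation is similar with either volume. The larger injection also helps to injure the muscle throughout. Give both diet groups 50 µL as planned, and compare the proportion of Pax7-positive cells that carry EdU.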